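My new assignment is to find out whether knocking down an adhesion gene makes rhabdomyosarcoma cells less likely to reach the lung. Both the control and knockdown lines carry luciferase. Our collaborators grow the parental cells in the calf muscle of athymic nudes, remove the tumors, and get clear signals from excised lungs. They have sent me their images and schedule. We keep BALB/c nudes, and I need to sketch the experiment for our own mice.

What would a dark lung mean in our animals? It could be free of tumor, or it could hold deposits too small to register. Host strain can shift lesion size while leaving incidence apparently alone, so both my groups could look clean whatever the gene does.

That concern comes from Ewing sarcoma, where BALB/c nudes can have frequent micrometastases without luminescence. Experience across laboratories is mixed, and I cannot borrow those rates for rhabdomyosarcoma. I need my own check.

I will put control cells into about ten of our mice, with athymic nudes alongside if possible, and operate at a matched volume. Slower primaries would be a warning. After imaging, all lungs go into fixative for evenly spaced H&E sections, and negative blocks get extra levels. I will log presence, count and size of foci separately.

The knockdown comparison will be scored on sections and powered on the pilot's histological incidence. Luminescence earns a role only if it picks up nearly all the section-positive lungs in our strain.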